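A procedure reactive enough to make one change in a molecule can often make another, and the extra product is then mistaken for something that belongs in the sample.

Consider detecting extra sulfur on proteins with a bulky tag. A protein made up entirely of linked pairs can emerge as tagged single subunits, probably because tagging severs the sulfur chain between them. The gel then displays a form that the assay created.

Or consider measuring the splicing of plant bZIP60 RNA by the length of its PCR copies. Even genomic DNA, which is never spliced, gives a trace of apparently spliced product. Folding of the template is probably responsible, and again the method has added a species.

**Worked case**

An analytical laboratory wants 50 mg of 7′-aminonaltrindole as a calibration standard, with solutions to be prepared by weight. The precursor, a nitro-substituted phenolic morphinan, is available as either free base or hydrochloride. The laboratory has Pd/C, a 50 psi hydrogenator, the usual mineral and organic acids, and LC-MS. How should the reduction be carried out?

The standard's identity will rest on a catalytic step doing only what is asked, although the substrate offers other places to react. Reduction stands where tagging and copying stood, with the morphinan as the susceptible material. Any variant formed would be weighed as authentic amine, making the calibrants too weak and every unknown read too high. The two biological artifacts are handled with controls, but a standard must itself be pure, so prevention is preferable here.

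The variant to prevent is known only from limited observation. Over Pd/C in HCl buffer, this precursor can give a monochlorinated amine, probably substituted on the phenol ring, through chemistry that remains unexplained. Therefore select acetic acid for the hydrogenation, and use the free base, because the salt carries chloride. Verify the target at m/z 430.21, and check for the +34 Da product at 464.17 and 466.17, in roughly 3:1 proportion, before ascribing impurities to over-reduction. Use positive mode, since in negative mode a simple chloride adduct of the correct amine also gives 464/466.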